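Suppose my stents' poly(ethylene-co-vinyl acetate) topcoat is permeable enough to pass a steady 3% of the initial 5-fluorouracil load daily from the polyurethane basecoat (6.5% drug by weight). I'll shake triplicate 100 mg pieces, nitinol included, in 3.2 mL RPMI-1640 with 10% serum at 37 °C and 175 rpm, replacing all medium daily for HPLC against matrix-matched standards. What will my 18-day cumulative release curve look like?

If my curve turned out wrong despite good standards and tight triplicates, I'd look first at what happens in the vessel between samplings, since calibration can't see that. Could the small volume approach saturation and throttle release? Even if the entire 100 mg were basecoat, it would hold only 6.5 mg of drug. Three percent of that is 195 µg a day, or about 61 µg/mL in 3.2 mL. Fluorouracil dissolves in water at roughly 12 mg/mL, so I'd reach about 0.5% of saturation, and less once the nitinol and topcoat are subtracted. I'd need around twenty times that concentration even to begin questioning sink conditions.

Could drug disappear during each day at 37 °C? Freshly spiked standards would miss that, and I'd read the loss as slower release. However, fluorouracil is broken down mainly by intracellular dihydropyrimidine dehydrogenase, and I have no cells. It is chemically stable over a day in medium, even with some upward pH drift, and has little affinity for serum protein or plastic. Any loss should be far too small to reshape the curve.

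Finally, could the reservoir run down? A membrane gives a steady flux while undissolved drug keeps the basecoat saturated. By day 18 I'd still have 46% of the load, roughly 3% of the basecoat by weight, so I have little reason to expect marked tailing within this window, though it must come eventually.

I expect an essentially straight line rising by 3% a day, reaching about 21% at day 7, 42% at day 14 and 54% at day 18, with no plateau and at most a small initial lag or burst. In mass terms, that is about 35 µg released by day 18 per milligram of basecoat, so I'll calculate the initial load from basecoat mass alone.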